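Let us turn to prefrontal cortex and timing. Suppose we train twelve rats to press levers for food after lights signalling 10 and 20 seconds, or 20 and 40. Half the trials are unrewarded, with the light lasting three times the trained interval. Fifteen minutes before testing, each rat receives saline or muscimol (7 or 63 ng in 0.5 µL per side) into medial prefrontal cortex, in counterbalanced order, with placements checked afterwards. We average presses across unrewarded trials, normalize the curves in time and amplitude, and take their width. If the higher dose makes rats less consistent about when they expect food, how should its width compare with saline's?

We should notice that the smooth averaged curve is built from trials on which a rat typically starts pressing abruptly, continues for a while, and stops. The average can therefore widen either because each burst lasts longer or because bursts of unchanged length fall at different times. That distinction would matter if we were claiming that rats press for longer within a trial. Here, however, we are asking about consistency, and bursts that wander from trial to trial are exactly what an inconsistent expectation should produce. The averaging captures the effect we want to measure.

We therefore expect a wider curve after 63 ng of muscimol than after saline. Scaling the amplitude removes differences in overall pressing rate, and scaling time puts the different intervals on a common axis, but neither removes extra relative scatter. Within each rat, we should see more of the pressing falling well before and well after the expected time of food. The peak may stay where it was, since timing can lose precision while remaining accurate on average.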